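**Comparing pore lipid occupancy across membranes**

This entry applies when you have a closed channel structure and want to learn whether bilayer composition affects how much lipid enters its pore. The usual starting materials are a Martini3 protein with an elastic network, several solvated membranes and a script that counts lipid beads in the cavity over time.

These counts arise as lipids compete with cavity water, which the model may retain even where atomistic pores dewet.

1. Measure hydration, because evidence across channels and networks is sparse.
2. Prepare matched wet and dry systems for every membrane, because water can limit entry. Skip drying for pores known to stay hydrated.
3. For dry systems, replace cavity water with a repulsive sphere acting only on water, so lipids remain free to enter.
4. Report composition effects separately, because a wet-pore difference may vanish in the dry pore.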